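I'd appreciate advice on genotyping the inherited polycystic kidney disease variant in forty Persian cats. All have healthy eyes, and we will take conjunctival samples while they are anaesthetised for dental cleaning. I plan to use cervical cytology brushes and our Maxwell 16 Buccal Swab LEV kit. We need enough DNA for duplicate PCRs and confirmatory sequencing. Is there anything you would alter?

I would swap the brush for a small Copan FLOQSwab. The brush feels as though it should collect more, yet on healthy conjunctiva in anaesthetised cats this soft flocked swab yields around five to six times as much amplifiable cat DNA on average. Not every cat will show the gain, but staying with brushes could forfeit most of the template for your duplicates and sequencing. Sample all forty with the swab, hold the samples dry at −20 °C, and extract each into 50 µL with the kit you already have.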